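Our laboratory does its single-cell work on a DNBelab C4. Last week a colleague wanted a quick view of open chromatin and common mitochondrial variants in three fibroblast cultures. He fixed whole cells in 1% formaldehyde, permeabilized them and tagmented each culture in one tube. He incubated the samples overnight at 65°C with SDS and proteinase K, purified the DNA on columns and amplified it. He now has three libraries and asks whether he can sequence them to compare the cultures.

A quick verdict that these libraries must be remade with another fixative would waste sound work. Formaldehyde is a concern when fixed cells enter C4 droplets and amplification starts on DNA that is still crosslinked. Mitochondrial yield is poor under those conditions, possibly because attached proteins block the polymerase, and cold methanol is the better choice.

These samples never entered a droplet. The overnight heating and proteinase K digestion reversed the crosslinks and removed protein, so the polymerase received purified DNA. That is the normal way to handle fixed material in bulk, and he should sequence the libraries as planned.

He should align to a reference with nuclear copies of mitochondrial DNA masked, remove duplicates, and inspect transcription start site enrichment and mitochondrial coverage in each library. He can then call nuclear peaks and estimate allele fractions as variant reads divided by all reads covering the position. These will be averages for each culture, and with one library apiece the comparison is descriptive. Any very rare variant needs a sensitive independent assay.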